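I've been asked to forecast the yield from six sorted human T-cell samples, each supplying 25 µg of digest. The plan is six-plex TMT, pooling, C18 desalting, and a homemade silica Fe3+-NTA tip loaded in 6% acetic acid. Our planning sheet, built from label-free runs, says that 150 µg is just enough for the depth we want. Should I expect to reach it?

The sheet describes the molecules as they come, and I'm applying it to derivatives. Anything hung on a small molecule can change its dealings with solvent and surfaces. In binding assays, a dye can make a soluble peptide insoluble even when placed away from its binding motif, and nobody knows why. So I can't take comfort from TMT leaving the phosphate alone.

That only tells me where to look. The direction is a known fact about this enrichment: labelled phosphopeptides tend to run through Fe3+-NTA in 6% acetic acid. With no margin, I should expect to fall short, and the reporter ratios won't warn me, because all channels lose together.

I'll equilibrate and load in 0.5% acetic acid, about pH 3, with no acetonitrile. Since there's no universal recovery figure, I'll first use expendable labelled digest, comparing TMT-labelled standards added before and after enrichment. My input estimate will be 150 µg multiplied by unlabelled recovery divided by labelled recovery.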